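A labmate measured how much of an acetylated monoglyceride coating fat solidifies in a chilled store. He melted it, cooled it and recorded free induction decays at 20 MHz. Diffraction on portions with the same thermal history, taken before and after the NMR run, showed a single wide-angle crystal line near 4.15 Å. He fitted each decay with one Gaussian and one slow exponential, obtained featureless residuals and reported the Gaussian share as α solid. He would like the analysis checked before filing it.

Each phase contributes to the initial NMR signal in proportion to its number of protons, while the speed of its decay depends on molecular motion. Crystals fade within tens of microseconds and liquid persists, so the two amplitudes can be separated.

Calling a Gaussian amplitude α is risky when the fat contains β or β′. A single damped sinc describes those crystals imperfectly, and the leftover signal can masquerade as α. Here, the lone line near 4.15 Å identifies α packing both before and after the run. There is no detectable β/β′ to supply that leftover signal, so his ordinary analysis stands.

For the record, the procedure should read as follows.

1. Melt the fat completely, apply the stated cooling schedule and hold the probe at the storage temperature.
2. Collect about 100 µs of decay, allowing at least five times the longest T₁ between scans.
3. Remove the points spoiled by receiver dead time without shifting the time origin.
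4. Fit I(t) = S·exp[−½(t/T)²] + L·exp(−t/TL), with positive parameters. Use the fitted amplitudes at time zero, because the first recorded point has already lost some solid signal.
5. Plot the residuals against time. His show no pattern, so the data give no reason to add components.
6. Report 100·S/(S + L) as the percentage of proton signal in α solid, and the remainder as mobile material.
7. Run replicate tubes, and give their standard deviation together with the temperature and the time since cooling.

He can file the result with the diffraction patterns attached. Those patterns cannot exclude traces of another form, but traces would have little effect on this figure. If he changes the formulation or stores it much longer, he should repeat the diffraction. Strong lines near 4.6 Å, or near 3.8 and 4.2 Å together, would mean that the solid can no longer all be called α.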